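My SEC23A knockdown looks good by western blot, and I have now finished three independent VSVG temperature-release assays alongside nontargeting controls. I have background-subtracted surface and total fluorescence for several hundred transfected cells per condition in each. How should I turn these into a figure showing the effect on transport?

Show low, medium and high expressers separately, and keep the brightest healthy cells. SEC23B probably compensates at modest loads, so an expression ceiling or a single average can hide your phenotype.

Per assay, let the control's top fifth in total fluorescence define high, bisect the rest, and reuse those limits for knockdown. Plot each group's knockdown-to-control ratio of median surface/total, committing to high as the main comparison. Anticipate roughly 0.7 there and 0.9 elsewhere. These are tentative guides, so see whether the pattern holds with other limits.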